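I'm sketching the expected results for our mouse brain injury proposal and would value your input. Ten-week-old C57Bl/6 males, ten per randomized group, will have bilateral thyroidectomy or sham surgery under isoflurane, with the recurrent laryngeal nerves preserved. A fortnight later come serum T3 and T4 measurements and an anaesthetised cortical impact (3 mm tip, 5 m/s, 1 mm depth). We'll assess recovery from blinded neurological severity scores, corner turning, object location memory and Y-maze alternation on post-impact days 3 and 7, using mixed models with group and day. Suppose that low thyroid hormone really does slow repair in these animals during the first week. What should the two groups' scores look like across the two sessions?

Mouse T4 has a half-life of roughly a day or less, so a fortnight is ample for levels to fall, and your serum measurements will confirm that. Could low hormone make the mice sluggish enough to mimic slow repair? It might shift their scores somewhat, but by 17 to 21 days after thyroidectomy that shift should be similar at both sessions. It would mainly enter the group term, while slower recovery appears in the group-by-day interaction, so the prediction holds.

On day 3, deficits largely reflect the impact and swelling, with little time for repair to separate the groups. Both should be clearly impaired, with the thyroidectomized mice similar or somewhat worse.

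By day 7, sham-operated mice should have lower severity scores, turning closer to 50:50, more preference for the moved object and better alternation, with the memory measures probably the noisiest. Thyroidectomized mice should improve less on each. I would sketch two recovery lines, shallower for thyroidectomy, with the gap wider on day 7.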